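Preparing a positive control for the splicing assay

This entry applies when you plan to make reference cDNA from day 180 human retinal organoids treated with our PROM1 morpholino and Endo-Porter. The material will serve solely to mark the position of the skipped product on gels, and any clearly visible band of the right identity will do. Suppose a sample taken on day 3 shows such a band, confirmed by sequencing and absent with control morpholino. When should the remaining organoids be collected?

1. Check the purpose. Skipping builds for four weeks in these organoids, which matters when a weak early signal might get an oligo rejected or when a phenotype is needed. Here you need only a splice product, and there is already enough.

2. Skip further doses. Extra skipping would add nothing to a gel marker.

3. Record the treatment duration on the tubes, so that nobody mistakes this sample for the oligo's maximum effect.

4. Harvest the remaining organoids now, make cDNA and freeze it in aliquots.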